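Dear colleague,

Microbiologists use iron-regulated genes to tell whether bacteria are short of iron. One such gene, hutA, rises in efflux mutants even in rich medium, because an envelope stress response also turns it on. Alone, it suggests a shortage that other genes do not support.

Walking scores can similarly misreport nerve survival. Injured mice without alpha-synuclein may keep more spinal fibres but step worse, probably for want of dopamine drive. The biology is unrelated, but each manipulation has its own route to the readout. Now to your plan.

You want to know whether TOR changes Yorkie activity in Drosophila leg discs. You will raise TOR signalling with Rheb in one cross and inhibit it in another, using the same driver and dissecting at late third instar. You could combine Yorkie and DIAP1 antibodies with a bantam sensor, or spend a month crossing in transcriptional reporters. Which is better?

TOR affects so much that it too could reach your indicators without changing what they supposedly indicate. DIAP1 and bantam would be your hutA and your walking score. In wing discs, hyperactive TOR lowers both while Yorkie activity remains apparently intact. I can only suspect this in legs, but you risk inferring a false inhibition. Unlike the bacterial case, consulting the second target offers no protection.

The Yorkie antibody cannot settle matters either. In the wing pouch, TOR inhibition increases nuclear Yorkie while binding and output fall, although that accumulation does not appear in legs.

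Spend the month. Bring in fj-lacZ, ex-lacZ and a minimal diap1 enhancer, and keep those that respond to Yorkie knockdown in your tissue. Don't depend on ex-lacZ alone, which can miss TOR inhibition at 25°C. If the readouts disagree, measure enhancer occupancy, and claim reduced Yorkie activity only when transcription falls.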